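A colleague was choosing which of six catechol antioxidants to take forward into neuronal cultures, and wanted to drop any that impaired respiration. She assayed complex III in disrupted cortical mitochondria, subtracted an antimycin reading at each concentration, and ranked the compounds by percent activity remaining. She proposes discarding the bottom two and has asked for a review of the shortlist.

The ranking cannot yet justify discarding anything. Catechols can pass electrons to cytochrome c themselves, so a low score may reflect a faster blank while the overall reaction holds steady. Matching concentrations does not guarantee equal background with the enzyme running and stopped.

She should graph each compound's total rate, antimycin-insensitive rate and their difference together in absolute units, then see which moved from vehicle. A lower total over a constant blank supports inhibition. A higher blank under a constant total points to interference. Any compound that raises the blank needs an oxygen consumption test before rejection.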